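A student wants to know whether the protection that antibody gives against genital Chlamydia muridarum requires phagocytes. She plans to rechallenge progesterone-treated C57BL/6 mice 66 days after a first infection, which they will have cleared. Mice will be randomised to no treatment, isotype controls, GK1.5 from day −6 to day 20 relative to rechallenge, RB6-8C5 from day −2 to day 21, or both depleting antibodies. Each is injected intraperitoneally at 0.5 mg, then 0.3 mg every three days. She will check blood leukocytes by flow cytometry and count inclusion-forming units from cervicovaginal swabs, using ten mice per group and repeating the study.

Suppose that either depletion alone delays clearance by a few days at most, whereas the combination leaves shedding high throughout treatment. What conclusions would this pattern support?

The informative comparison is GK1.5 alone against the combination, because CD4 cells and antibody can each protect against reinfection and so conceal the other's loss.

I would first ask whether depletion lasts. A 0.3 mg dose is roughly 10^15 antibody molecules, whereas about 10^7 new neutrophils a day, each with perhaps 10^5 to 10^6 binding sites, would consume at most around 10^13 daily. Supply is ample, but anti-rat antibodies and increased marrow output can erode depletion after about a week. GK1.5 suppresses the anti-rat response, so depletion may last longer in the combination than with RB6-8C5 alone. However, immune mice control rechallenge in roughly the first week, so escape would need to be early to explain that arm's mild phenotype, and it cannot explain the key comparison. Check counts during that week using CD11b and scatter, since bound RB6-8C5 masks Ly6G staining.

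The other concern is which cells disappear. At these doses RB6-8C5 also hits Ly6C-high monocytes and some memory CD8 cells. Monocytes are phagocytes, so their loss only limits your ability to name the cell. CD8 cells contribute little to protection in this model and are unlikely to explain weeks of shedding. Nor should antibody run out: although IgG has a half-life of about a week, established plasma cells replenish it without CD4 help, which titres can confirm.

The pattern would therefore support the conclusion that CD4-independent protection requires Gr-1-positive cells, most likely phagocytes, while CD4 cells can largely compensate for their loss. Since that protection is known to depend on antibody in this model, it is good, though indirect, evidence that antibody needs phagocytes. It would not single out neutrophils or demonstrate Fc-mediated uptake. To show the link directly, transfer immune or naive serum into previously infected, CD4-depleted, B-cell-deficient mice, with and without phagocyte depletion.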